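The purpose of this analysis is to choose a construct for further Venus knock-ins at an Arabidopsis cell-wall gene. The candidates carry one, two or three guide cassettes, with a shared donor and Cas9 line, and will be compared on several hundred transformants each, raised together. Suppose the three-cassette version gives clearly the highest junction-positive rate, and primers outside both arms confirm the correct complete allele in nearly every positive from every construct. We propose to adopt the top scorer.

Nearly all positives carry the full-length allele, whichever construct they come from. Junction rankings fail when those two counts separate, as at ROS1, where expanding an efficient single guide to three or four cassettes leaves junction positives high but precise events severalfold lower. Laboratories' results vary, so each locus needs its own full-length check of one cassette against three. Here that check is already included, and both assays count almost the same plants. We will rank by junction positives per transformant, as proposed, and adopt the three-cassette construct.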